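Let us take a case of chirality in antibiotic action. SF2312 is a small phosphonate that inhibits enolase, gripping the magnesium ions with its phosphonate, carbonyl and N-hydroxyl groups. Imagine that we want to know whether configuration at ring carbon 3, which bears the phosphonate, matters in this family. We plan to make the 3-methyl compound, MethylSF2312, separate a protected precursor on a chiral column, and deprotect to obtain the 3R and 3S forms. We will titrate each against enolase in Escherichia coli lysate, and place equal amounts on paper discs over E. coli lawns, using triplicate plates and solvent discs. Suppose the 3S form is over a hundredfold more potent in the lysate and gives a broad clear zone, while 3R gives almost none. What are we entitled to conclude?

The first thing to weigh is whether the methyl group makes this a misleading model for SF2312. It adds bulk and could change binding or uptake. However, both of your compounds carry it, and both retain the groups that grip magnesium, so their comparison still isolates configuration. It is also needed, because the parent's acidic hydrogen at carbon 3 allows epimerisation, which would scramble separated forms. To mislead you, the methyl would have to create the preference itself or impose a different binding mode. It may alter the size of the preference, but strong inhibition by 3S argues that it is accommodated, and the position of the phosphonate relative to the other metal-binding groups is the likelier explanation.

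The disc result could also reflect different entry into cells, since transporters are chiral. That cannot explain a hundredfold difference in lysate, where there is no membrane to cross, and the two forms should diffuse similarly through agar. Uptake might contribute to the zones, but it is not needed to explain them.

Finally, a little 3S could remain in the 3R preparation. About 1% would give a hundredth of the potency even if 3R were inert. This would only make you underestimate the preference, although it means that weak residual activity cannot confidently be assigned to 3R.

You are entitled to conclude that configuration at carbon 3 strongly governs both enolase inhibition and antibacterial activity in MethylSF2312, with 3S the active form and at least a hundredfold more potent in lysate. The agreement between the assays supports enolase as the antibacterial target, without proving it. It is also reasonable to infer that SF2312 acts through the corresponding configuration, although the numerical ratio belongs to the methyl analogue and zone sizes do not give a fold difference in potency.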